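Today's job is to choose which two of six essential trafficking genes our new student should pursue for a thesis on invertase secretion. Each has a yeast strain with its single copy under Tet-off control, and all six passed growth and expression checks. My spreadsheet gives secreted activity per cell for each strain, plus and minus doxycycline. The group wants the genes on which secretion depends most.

Sorting by fold drop could discard the best project. Each drop starts from that strain's own untreated level, and each promoter swap may have weakened secretion by a different amount, which growth and expression checks can miss. A strain already near the floor would barely respond and would land last.

So the shortlist waits for one more assay. I'll run the wild-type parent beside all six, with and without doxycycline at doses that repress while largely sparing growth. Each strain also needs a partner with the gene put back under its natural promoter and terminator.

For each gene I'll calculate (untreated ÷ parent) × (repressed ÷ untreated), then divide by the parent's own treated-to-untreated ratio. The smallest values mark the largest total losses, and I'll rank on those. I'll credit a low starting level to the gene only if the restored copy rescues it. Otherwise that candidate is unresolved until I've checked the constructs and background.

I can't predict whether any of the six starts out impaired, and none is a true null. I'll confirm both winners in independent transformants before anyone commits a thesis to them.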